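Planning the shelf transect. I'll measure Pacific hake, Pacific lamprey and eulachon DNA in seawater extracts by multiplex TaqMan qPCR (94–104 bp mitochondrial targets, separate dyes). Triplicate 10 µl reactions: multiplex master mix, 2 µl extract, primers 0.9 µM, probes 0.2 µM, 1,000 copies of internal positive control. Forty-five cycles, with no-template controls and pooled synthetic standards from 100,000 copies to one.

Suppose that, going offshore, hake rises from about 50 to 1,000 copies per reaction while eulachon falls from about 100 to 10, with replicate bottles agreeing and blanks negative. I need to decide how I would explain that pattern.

I would read this as a real habitat gradient, with hake DNA rising about twentyfold offshore and eulachon DNA falling about tenfold. That fits hake concentrating near the shelf break and eulachon living over the shelf.

Could hake be outcompeting eulachon in the multiplex? A hundredfold excess is only about seven cycles' lead, which multiplex mix is designed to tolerate. Every well also carries 1,000 control copies, so total starting template barely doubles offshore, making a tenfold suppression unlikely. General inhibition would push both species down together. Ten copies will be noisy, but agreeing bottles and clean blanks support a decline this large. I'll report opposing cross-shelf distributions of their DNA.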